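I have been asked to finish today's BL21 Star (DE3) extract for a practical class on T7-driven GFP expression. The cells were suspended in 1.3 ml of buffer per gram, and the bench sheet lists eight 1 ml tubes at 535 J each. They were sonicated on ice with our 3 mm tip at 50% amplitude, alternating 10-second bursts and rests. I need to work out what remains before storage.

My one real decision is whether these tubes need run-off, the hour at 37°C followed by another centrifugation. The strain name cannot settle that alone. Even BL21 Star extract used with a T7 template loses activity when sonication approaches 1,070 J/ml, and in that state the warm step wins some of it back.

The sheet answers the question, though. Each tube held 1 ml and took 535 J, which makes 535 J/ml. That is essentially the optimum of 540 J/ml, and the tip, amplitude, pulses and cell density are the ones to which that figure applies. There is no loss from excess energy to repair. Properly lysed extract of this strain generally does best without the incubation, so the ordinary procedure stands.

I will bring the lysate to 3 mM DTT and centrifuge it for 10 minutes at 12,000 × g and 4°C. Then I will dispense the supernatant into one aliquot for each student pair and flash-freeze it straight away.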